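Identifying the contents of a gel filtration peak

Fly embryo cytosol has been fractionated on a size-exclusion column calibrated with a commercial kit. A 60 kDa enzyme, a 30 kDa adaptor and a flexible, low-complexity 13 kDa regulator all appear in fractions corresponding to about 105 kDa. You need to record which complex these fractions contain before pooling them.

Inject verified, reconstituted candidate complexes onto the same column, then each purified component alone at several concentrations. Compare their elution with blots of all your fractions. Columns, like native gels, respond to shape, so summing masses can mislead. A disordered regulator may make its complex elute much earlier while its self-oligomers overlap the enzyme–adaptor pair. Pool where the desired standard elutes, and confirm association by co-immunoprecipitation. For membrane proteins, reproduce the sample's detergent and lipid before ruling anything out. Experience differs among laboratories, so verify the behavior on your column.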